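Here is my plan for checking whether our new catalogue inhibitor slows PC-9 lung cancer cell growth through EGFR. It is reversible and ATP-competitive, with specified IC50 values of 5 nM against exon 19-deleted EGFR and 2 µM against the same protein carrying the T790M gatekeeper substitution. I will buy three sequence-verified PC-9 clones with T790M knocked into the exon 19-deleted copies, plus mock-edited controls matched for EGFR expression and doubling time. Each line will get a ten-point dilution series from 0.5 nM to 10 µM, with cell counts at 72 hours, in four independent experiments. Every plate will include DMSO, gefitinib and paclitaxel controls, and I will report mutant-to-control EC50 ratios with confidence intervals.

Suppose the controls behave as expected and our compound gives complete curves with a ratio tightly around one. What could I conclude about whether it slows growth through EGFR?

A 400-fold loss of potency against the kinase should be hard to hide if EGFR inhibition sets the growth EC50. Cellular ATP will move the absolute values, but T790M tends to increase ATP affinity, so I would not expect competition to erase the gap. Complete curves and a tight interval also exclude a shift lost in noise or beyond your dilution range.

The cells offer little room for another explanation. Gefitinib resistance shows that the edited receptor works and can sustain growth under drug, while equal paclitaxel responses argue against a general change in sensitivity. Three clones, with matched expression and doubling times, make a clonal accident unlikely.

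Could the mutation protect against gefitinib yet fail to protect against your compound? That would be a real worry with a covalent inhibitor such as osimertinib, or with one whose activity against T790M was unknown. Yours is reversible, competes with ATP and is specified to be far weaker against exactly the protein these clones carry. Resistance could also be hidden if the substitution crippled the kinase and made the cells rely on another one that the compound hits. But T790M EGFR remains an active driver and is a well established route to resistance in PC-9, as your gefitinib control would confirm.

I would run the experiment as planned. With complete curves and a ratio tightly around one, you could conclude that the compound slows PC-9 growth mainly through something other than EGFR. It may still inhibit the receptor in these cells, but that does not account for its growth potency, and the result would not tell you what the other activity is.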